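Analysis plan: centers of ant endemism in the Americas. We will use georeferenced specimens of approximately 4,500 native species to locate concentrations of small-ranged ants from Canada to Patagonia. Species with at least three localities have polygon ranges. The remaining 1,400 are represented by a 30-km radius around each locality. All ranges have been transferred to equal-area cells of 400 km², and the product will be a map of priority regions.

Every species will receive the weight **1/(A + c)**, where A is mapped area and c is initially **60,000 km²**. This constant is deliberately about twenty times a locality buffer. Sparse records usually underestimate ranges, so both plain 1/A and a buffer-sized floor would promote collecting sites into priority regions.

Centers will comprise the 10% of land with the highest summed weights. Because the initial constant is a judgment unverified against true ranges, we will also map 0, 5,000, 15,000, 30,000 and 120,000 km². We will select the smallest value that largely suppresses isolated buffer-sized patches while retaining small, well-documented centers, and identify all centers sensitive to that selection.

Residual bias will be assessed against smoothed record density. A random forest, tuned by spatial cross-validation, will relate log rarity to density, climate, elevation, biogeographic realm and bird and mammal rarity. We will generate predictions with density everywhere at its maximum, report which centers are lost, and designate newly appearing centers as survey targets.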